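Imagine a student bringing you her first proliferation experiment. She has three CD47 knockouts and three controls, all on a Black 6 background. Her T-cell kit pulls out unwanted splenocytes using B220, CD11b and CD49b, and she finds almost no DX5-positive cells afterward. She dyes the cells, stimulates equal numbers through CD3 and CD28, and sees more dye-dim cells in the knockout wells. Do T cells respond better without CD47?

Look at her purity stain. DX5 recognizes CD49b, one of the very markers she depleted on. It cannot show her the immature NK cells that escaped because they lacked CD49b, CD11b and B220. A knockout spleen carries more of those than a control, on the order of a million or two. And they don't sit quietly in the dish. They divide as bystanders, the knockout ones more, so some of her dim cells may not be T cells at all.

What should she run? She needs CD3, CD4, CD8 and NK1.1 on every preparation from both genotypes, twice. Before adding dye, she counts the NK1.1-positive cells lacking the other three markers, and divides her desired T-cell number by the CD3-positive fraction to get the number to seed. At harvest, when CD3 has dropped, she reads division in CD4 and CD8 cells that are NK1.1-negative.

Will her result disappear? We have too little evidence to predict that. She must compare it with and without those gates, then see whether it holds after further purification.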